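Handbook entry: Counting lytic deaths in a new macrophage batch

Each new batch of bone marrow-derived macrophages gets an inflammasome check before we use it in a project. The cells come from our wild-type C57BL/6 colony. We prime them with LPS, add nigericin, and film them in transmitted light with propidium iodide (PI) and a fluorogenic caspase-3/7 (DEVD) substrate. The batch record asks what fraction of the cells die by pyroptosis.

The usual approach is to count swollen, PI-positive cells as pyroptotic, and its weakness appears in macrophages without functional gasdermin D (GSDMD). Nigericin can make those cells look necrotic while their apoptotic caspases are active, probably through its own osmotic effects. Scoring their shape calls for 5 mM ATP. Our batches are wild type, so swelling and lysis are the expected consequences of GSDMD pores. Use nigericin and count as usual.

1. Seed wells at equal density, reserving one for vehicle and one for detergent. These supply background death and the total cell count.
2. Prime with 100 ng/mL LPS for three hours so that NLRP3 is ready to respond.
3. Add the DEVD substrate and 0.1 µg/mL PI two hours before stimulation, because the substrate may enter intact cells slowly.
4. Take baseline images so that you can exclude cells that were already dead.
5. Add 20 µM nigericin, then image immediately and every few minutes. Frequent frames let you connect swelling with dye entry in the same cell.
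6. Count cells that swell and admit PI as lytic. Expect PI onset time minus DEVD onset time to be near zero. Do not relabel these cells as apoptotic because the reporter lights up, since pyroptotic macrophages also activate it. An apoptotic call needs shrinkage and fragmentation, with DEVD clearly preceding PI.
7. Divide the lytic count by the PI-positive count from an equal area of the detergent well. Record this fraction beside the vehicle value so that batches can be compared, and list any conflicting cells as ambiguous.

Labs have had mixed results with the shape distortion in GSDMD-deficient cells. If you ever extend this check to them, compare the two triggers yourself first. A wild-type batch needs no such detour.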